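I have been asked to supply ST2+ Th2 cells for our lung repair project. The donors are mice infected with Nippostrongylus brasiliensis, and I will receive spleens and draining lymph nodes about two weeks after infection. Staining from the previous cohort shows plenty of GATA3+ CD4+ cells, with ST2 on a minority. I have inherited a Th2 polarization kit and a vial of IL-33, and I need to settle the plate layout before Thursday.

My first thought was to add IL-33 to the kit, but the worms have already done the priming. In infection-primed Th2 cells, anti-CD3/CD28 expands a GATA3+ population while suppressing ST2, and IL-33 rescues little of that. I would probably get a lower percentage and fewer ST2+ cells overall. Worm antigen engages the same receptor, so it offers no way around this.

This behavior is established only for Heligmosomoides polygyrus. I will make IL-2 plus IL-33 my main condition and let the controls tell me whether it carries over.

1. I will isolate total CD4+ cells without an ST2 sort, because negative Th2 cells can turn positive.
2. I will suspend them at 0.5 million/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin, keeping its normal arginine. Each uncoated well of a 12-well plate gets 1.2 mL.
3. On day 0, the main wells get 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, with no activating antibodies, IL-4 or anti-IFN-γ.
4. From each mouse, I will also set up IL-2 alone, and three days of anti-CD3/CD28 with and without IL-33.
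5. Spare cells get the main recipe plus IL-25 and TSLP at 25 ng/mL each. Only the pair improves yield, and I will keep these less well characterized cells separate.
6. On day five, I will multiply each live count by the GATA3+ST2+FOXP3− fraction and choose on that number. Excluding FOXP3 matters because regulatory T cells can also carry ST2.
7. I will measure supernatant amphiregulin, stain for it after PMA/ionomycin, and look for increased CCR8 and a KLRG1+ subset.

If the antibody-free wells win and secrete amphiregulin, I will hand the cells over as tissue-resident-like. Whether they can settle in a lung would need its own experiment.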